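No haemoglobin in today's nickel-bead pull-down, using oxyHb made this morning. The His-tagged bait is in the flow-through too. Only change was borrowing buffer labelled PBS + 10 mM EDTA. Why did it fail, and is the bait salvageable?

The EDTA almost certainly stripped the nickel off your beads. At 10 mM it is well above the roughly 1 mM that ordinary Ni-NTA tolerates, so the bait had nothing to bind and took any bound haemoglobin with it into the flow-through. Stripped beads look white beside the pale blue-green of unused resin.

The bait is very likely fine, since EDTA doesn't harm the His tag. Keep the flow-through on ice, and remove the EDTA and chelated nickel before rebinding:

- A desalting column equilibrated in plain PBS is quickest. Two passes through spin columns will minimise carryover.
- For larger volumes, dialyse at 4 °C against at least 100 volumes, with two buffer changes.
- If the sample is dilute, use a centrifugal concentrator with a cutoff well below the bait's mass, doing three rounds of tenfold concentration and dilution.

If you had already mixed bait and haemoglobin, these methods will retain both. That is fine for repeating the pull-down today, but oxyHb gradually oxidises to metHb, so use fresh proteins if there is a delay and oxidation state matters. If your bait needs a metal such as calcium or zinc, restore it after the exchange.

For the repeat, use fresh beads, around 20 to 50 µL settled volume, in EDTA-free PBS at pH 7.4 to 8 with 10 to 20 mM imidazole. Bind for 30 to 60 minutes at 4 °C, wash three or four times, and elute with 250 mM imidazole. Include a no-bait control, because haemoglobin can stick to nickel resin by itself. The old beads can be recharged by washing with water, then 100 mM nickel sulfate, then water and buffer.

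Test a small aliquot of recovered bait first, alongside untouched stock, and run the bound and unbound fractions on a gel. If only the stock binds, exchange the buffer again. If neither binds, check the pH and the resin.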